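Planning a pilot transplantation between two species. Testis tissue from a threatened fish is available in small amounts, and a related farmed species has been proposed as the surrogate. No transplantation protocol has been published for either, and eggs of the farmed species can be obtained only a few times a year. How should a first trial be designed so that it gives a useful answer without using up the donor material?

I would make the first trial a test of colonisation only, and work out the method on the farmed species before using any threatened tissue.

Between spawnings, use farmed testis to settle dissociation, PKH26 labelling and freezing. A reasonable start is 1.3 M DMSO with 0.1 M trehalose, cooled at 1 °C per minute to −80 °C before storage in liquid nitrogen. Freeze the threatened tissue in vials of 20 to 50 mg, keep donors separate, and commit no more than a quarter to the pilot. Thaw one small piece to check yield and viability, and fix a sliver to confirm that it contains spermatogonia.

Use the first spawn to transplant farmed cells into farmed larvae at three ages, spanning the period when their own germ cells reach the genital ridge but are not yet enclosed. Staggering incubation temperatures within the safe range gives you more injection days per spawn.

On the next spawn, inject 50 to 100 larvae at the best age with threatened cells, and as many with thawed farmed cells, keeping an uninjected group too. At 5,000 cells each, 100 larvae need half a million cells, but prepare two or three times that for losses. Skip enrichment, which wastes scarce cells.

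Score about 30 per group at three to four weeks, which gives a roughly 95% chance of seeing at least one positive if the true rate is 10%. Confirm with a donor-specific vasa assay, because dye or donor DNA alone does not prove that living germ cells are present. Rear the rest to check persistence.

If both donor types colonise, move on to sterile recipients, such as triploids. If only the farmed cells do, suspect donor cell quality or incompatibility, and try another surrogate if quality was good. If neither does, fix the technique or timing before thawing more. Should the larvae prove too fragile, germ cell-depleted adults are the fallback, though they take far more cells.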